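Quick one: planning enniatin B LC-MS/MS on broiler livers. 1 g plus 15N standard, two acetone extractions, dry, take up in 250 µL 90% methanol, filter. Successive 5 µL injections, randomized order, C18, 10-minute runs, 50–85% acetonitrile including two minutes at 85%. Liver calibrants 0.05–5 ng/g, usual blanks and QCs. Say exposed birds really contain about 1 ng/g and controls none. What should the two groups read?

Let's follow one nanogram of enniatin B out of a gram of liver. Whatever the bird has already metabolized has a different mass, so we are counting only the parent. That is a neutral, lipophilic, fairly stable ring, which acetone extracts well and which won't evaporate on drying. Some may stay in the pellet, in the fatty residue that 90% methanol leaves undissolved, or on the filter. However, the 15N standard went in first and, once mixed with the tissue, shares those losses, so the ratio survives.

At full recovery we have 4 ng/mL in the vial and 20 pg on the column, with 1 pg for the lowest calibrant. Enniatin B ionizes very well, so even losing half leaves ample signal from exposed birds. It should elute from an ordinary C18 column within this gradient, but some liver lipids will linger and may emerge in later runs, suppressing ionization. Sodium can also divert analyte into an adduct we aren't monitoring. The coeluting standard shares both effects, and we would need roughly twentyfold more signal loss than in the calibrants to bring an exposed sample down to the lowest one's peak size.

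Could something left in the injector or column turn up in a control? With randomized order, some controls will follow positives. To reach 0.05 ng/g, we need 5% carryover from an exposed liver or 1% from the top calibrant. A working needle wash typically leaves roughly tenths of a percent or less, and a blank after the top calibrant would reveal more.

We should therefore read about 1 ng/g in exposed birds, within roughly 10–20% analytical error, and the controls should be undetected or below the 0.05 ng/g lowest calibrant.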